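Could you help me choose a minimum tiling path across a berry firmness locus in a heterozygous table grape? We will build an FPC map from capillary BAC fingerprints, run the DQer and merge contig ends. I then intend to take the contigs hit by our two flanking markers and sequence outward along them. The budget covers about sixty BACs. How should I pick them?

First confirm that each contig stays on one chromosome, or you could spend much of that budget outside your locus. In such maps, chimeras can form before end-merging and remain rich in questionable (Q) clones after DQing. Most also survive 1e-60, so reviewing merges or rebuilding won't protect your path.

End-sequence clones along each candidate contig. Mask repeats and align to the grape reference, requiring 90% identity over 80% of the length and fewer than 5 hits. Count clones whose ends land under 300 kbp apart in consistent orientation. Two or more clones on each of two chromosomes establish a chimera. Rebuild it at 1e-60, split it manually by its anchors if it holds, and confirm that each piece maps to one region.

Labs differ on whether Q fraction predicts chimerism. Use it to order this work only if, across your map, contigs with at least 20% Q clones are clearly more often chimeric than low-Q ones of similar size and anchor count.

Then pick minimally overlapping BACs from the pieces anchored to your locus.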